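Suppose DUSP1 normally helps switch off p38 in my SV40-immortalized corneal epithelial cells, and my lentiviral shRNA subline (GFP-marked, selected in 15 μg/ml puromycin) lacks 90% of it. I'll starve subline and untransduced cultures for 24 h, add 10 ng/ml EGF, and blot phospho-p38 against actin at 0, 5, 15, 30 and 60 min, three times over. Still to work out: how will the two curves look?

Phospho-p38 reflects the balance between phosphorylation by upstream kinases and removal by phosphatases. EGF provides a transient input, so losing 90% of a contributing phosphatase should let more phospho-p38 accumulate and slow its removal. DUSP1 is also an immediate early gene, typically low after starvation and induced over roughly 30 to 60 minutes. Its loss should therefore matter most late in the time course, with earlier differences depending on how much persists through starvation.

The subline also differs from untransduced cells in having undergone viral integration, hairpin expression and puromycin selection. These could alter p38 abundance or stress signaling, and normalizing to actin would not distinguish more p38 from greater fractional phosphorylation. To overturn the prediction, though, they would have to rival the loss of most of a direct p38 phosphatase. Acute transduction responses should have subsided in an established subline, and resistant cells inactivate puromycin, so an effect that large is unlikely, especially if the drug is omitted during starvation. A modest change in p38 abundance would mainly rescale the curve without slowing its decay. Total p38 and a non-targeting hairpin would strengthen attribution, but their absence does not change the expected shapes.

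The untransduced curve should start low, peak at roughly 5 to 15 minutes, and fall toward baseline by 30 to 60 minutes. The knockdown curve should start at a similar or somewhat higher level, rise on much the same schedule to an equal or higher peak, and stay elevated longer, with the clearest separation at 30 and 60 minutes. Some decline should still occur because residual DUSP1 and other p38 phosphatases remain active.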